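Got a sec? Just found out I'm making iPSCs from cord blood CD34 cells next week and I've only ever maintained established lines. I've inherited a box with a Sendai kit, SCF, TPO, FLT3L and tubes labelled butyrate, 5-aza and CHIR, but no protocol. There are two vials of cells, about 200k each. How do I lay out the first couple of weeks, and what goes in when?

Plan on three days of expansion, transduction on day 0 and picking at around three weeks. Use one vial and leave the additives out, since cord blood reprograms well without them. Order serum-free medium (StemSpan or StemPro-34) now if you have none.

On day minus 3, thaw into one or two wells of a 24-well plate with SCF and FLT3L at 100 ng/mL and TPO at 50 ng/mL. On day 0, transduce 50,000 to 100,000 cells in about 0.3 mL of that medium. For CytoTune 2.0, use MOIs of 5:5:3 (KOS, c-Myc, Klf4), looking up the lot's titres first. Work at BSL-2 and freeze any spare cells.

Spin out the virus on day 1 and return the cells to cytokine medium. On day 3, plate 10,000 and 50,000 per well on Matrigel or vitronectin in six-well plates, using the same medium without cytokines. Half-feed gently on day 5, as many cells will still be floating. Replace half with your usual iPSC medium on day 7, switch fully on day 8, then feed daily.

Expect colonies by days 10 to 14, and pick six to twelve from about day 18. If there are none by day 28, check the kit's age and storage, then try the second vial with 0.25 mM butyrate from about day 4 to day 12. Skip the 5-aza even then as a precaution, since DNMT inhibitors can switch on antiviral genes that may stop Sendai replicating.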